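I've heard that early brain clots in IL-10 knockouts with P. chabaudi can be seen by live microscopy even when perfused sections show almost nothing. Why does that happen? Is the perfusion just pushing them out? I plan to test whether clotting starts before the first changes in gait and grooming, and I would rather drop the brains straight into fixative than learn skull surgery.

The discrepancy is real, but its cause hasn't been settled. On day 3, the superficial cortex of these mice contains transient coagula that move with the blood and are absent from uninfected animals. Fibrin(ogen) staining after perfusion is too slight to interpret. By day 7, many thrombi stay put, some plug vessels, and both techniques pick them up.

Your explanation is plausible. However, a movie also gives an uncommon event many minutes to turn up, whereas a section might miss it with all the blood still in place. Going straight into fixative could therefore leave you with the same late date, making behaviour seem to change first.

Here is what I would do.

1. Plan infected and uninfected groups for days 1, 2 and 3, scoring behaviour before anaesthesia.
2. Two days before each session, and again one day before, give 100 µL of Alexa 488 fibrinogen intravenously at 1.5 mg/mL. For the earliest session, labelling starts before infection.
3. Add 2% Evans blue, 4 mL/kg intraperitoneally, as a plasma marker. With GFP mice, switch to Alexa 647 fibrinogen and skip the dye to avoid spectral overlap. It is prudent to avoid heparin beforehand.
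4. Anaesthetise, thin the skull, and take two-photon stacks at 4–6 spots, along with movies of 15–45 minutes. You will only cover 50–200 µm in depth.
5. Count bright objects against the dim flowing fibrinogen, watch for dark occlusions too, and find the first day that differs from controls.

You can test your shortcut at the earliest day you suspect. Assign infected and control mice to either normal perfusion or immersion with no perfusion or heparin. Stain everything together and count intravascular aggregates blind. Each preparation needs its own controls, since trapped plasma and post-mortem clotting can add signal. If either shows an excess, take the clearer preparation back to earlier days. If neither does, you need the movies before calling that day clot-free.

Since your whole question is about order, learn the thinned-skull preparation and date the clotting live.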